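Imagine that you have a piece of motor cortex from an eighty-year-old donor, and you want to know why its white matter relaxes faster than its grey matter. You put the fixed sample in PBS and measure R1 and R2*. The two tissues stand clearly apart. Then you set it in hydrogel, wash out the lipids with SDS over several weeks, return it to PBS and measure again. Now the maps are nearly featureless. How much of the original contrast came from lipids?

The usual answer assigns the whole loss to lipids, but that overlooks how much the sample has grown. Clearing can as much as triple its volume, and returning it to buffer does not undo the growth. On a simple dilution model, a surviving thirty percent of the contrast could look like ten.

So you need a third scan. Before staining, leave the sample in 47.5% 2,2′-thiodiethanol, or TDE, until its size and rates settle. Make sure grey and white matter are back near their initial volumes, and image it beside a vial of that solution. You may see the boundary partly return.

For each rate, subtract grey from white, divide by the baseline difference, and take the result from one. Report that loss for both PBS and TDE.

Neither number belongs solely to lipids. Iron can wash out, lipid can linger, and TDE changes relaxation too. The recovery also rests on very limited evidence, so measure its size yourself, inspect the vial, and stain neighbouring tissue for iron and lipid.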